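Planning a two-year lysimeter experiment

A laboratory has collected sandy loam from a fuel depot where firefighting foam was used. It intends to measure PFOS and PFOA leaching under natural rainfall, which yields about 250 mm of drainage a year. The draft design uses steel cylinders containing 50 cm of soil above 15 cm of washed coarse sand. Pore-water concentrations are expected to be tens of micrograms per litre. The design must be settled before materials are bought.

Begin by calculating how much water must pass before PFOS can cross the sand. Although quartz sorbs little, drained sand contains air-water interfaces that capture surface-active compounds. While these are loading, leachate understates release from the soil.

1. Estimate the bed's operating water content θ from its retention curve, the flow rate and the outlet condition. Sand within the capillary fringe above an outlet stays nearly saturated and retains much less. Suppose this bed drains to θ = 0.07.

2. Find the interfacial area per volume, A = (ρg/γ)∫h dθ, integrating suction head h from θ to saturation. Here ρ is water density, g is gravity and γ is surface tension. Coarse sand this dry has an A of about 43 cm⁻¹.

3. Calculate the breakthrough drainage, D = L(θ + KA), for thickness L. Below about 1 mg/L, start with an interfacial partition coefficient K of 0.15 cm for PFOS and 0.007 cm for PFOA. PFOS then needs about 65 mm per centimetre, or nearly 1,000 mm for this bed. PFOA needs only about 55 mm in all.

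4. Compare D with total drainage, aiming for less than about a tenth. This is the deciding step: the experiment supplies 500 mm, half of what PFOS requires. The constants rest on little evidence, so repeat with K from 0.03 to 0.6 cm. Even the lowest gives about 200 mm, well above the 50 mm target.

5. Redesign the base. Support the soil on fine stainless mesh over a perforated plate, a reasoned but untested option, or on minimal coarse gravel. If the sand must stay, model its retention and run longer.

6. Pack without saturating. Saturated packing may release a small early PFOS pulse, which should not be read as the main breakthrough.

7. Compare PFOS and conservative tracer breakthrough in a spare assembly at realistic unsaturated flow. Saturated or high-volume rinses can show good recovery from an unsuitable base.

8. At the end, extract the underlayer together with its pore water. Report soil, underlayer and leachate masses, counting the last two as having left the soil.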